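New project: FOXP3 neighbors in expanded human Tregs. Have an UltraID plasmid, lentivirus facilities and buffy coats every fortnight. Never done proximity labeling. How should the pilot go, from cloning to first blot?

Aim the pilot at finding conditions that label in Tregs themselves. The standard UltraID pulse, 50 µM biotin for 10 minutes, can give nothing in expanded human T cells, possibly because their own carboxylases compete for biotin.

1. Clone FOXP3 with UltraID at either end, a flexible linker and a V5 tag, under EF1α or MND with a sortable reporter. Make nuclear GFP-UltraID as your control.
2. Check size, localization and labeling in 293T cells with the standard pulse, then make concentrated virus.
3. Enrich CD4 cells and sort CD25-high, CD127-low Tregs. The CD45RA-positive subset is scarcer but more stable.
4. Activate with CD3/CD28 beads and 300 IU/mL IL-2. Transduce at 24 to 48 hours, trying MOIs of 5 and 20.
5. Sort around day 7 and expand to day 12 to 14. Check FOXP3, Helios and nuclear V5.
6. Give one million cells per condition 0, 50 or 500 µM biotin from an aqueous stock for 2 or 16 hours. Your best bet is 500 µM for 16 hours, though Tregs may need less. Include untransduced cells. RPMI contains biotin and may give background labeling, but keep it, since deprivation stresses T cells.
7. Wash three times in cold PBS, lyse in RIPA with protease inhibitors, and sonicate to release chromatin-bound proteins.
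8. Blot 20 µg with streptavidin and anti-V5 beside your 293T lysate. Block with BSA, since milk contains biotin.

Success is a smear beyond the endogenous bands near 75 and 130 kDa that rises with added biotin. Take the lowest dose and shortest pulse that give one with viability and FOXP3 unchanged, and rehearse on spare conventional CD4s to save Tregs.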